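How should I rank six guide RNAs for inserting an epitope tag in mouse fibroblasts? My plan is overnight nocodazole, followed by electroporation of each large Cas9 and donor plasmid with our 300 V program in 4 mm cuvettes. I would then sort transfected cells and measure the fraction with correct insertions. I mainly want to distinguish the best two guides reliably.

Settle the voltage first, since rankings based on few survivors are noisy. In some mouse fibroblasts, one line at minimum, your planned conditions kill most cells, while most survive 250 V after a 15-hour pretreatment. Experience differs among labs, so run a pilot with one guide. Divide a pretreated culture equally among 250 V, 300 V and an unpulsed survival reference, then count live transfected cells the following day. Choose 250 V if it delivers more, and otherwise retain 300 V. Run all six guides in replicate at that setting and rank them by correct insertion fraction.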